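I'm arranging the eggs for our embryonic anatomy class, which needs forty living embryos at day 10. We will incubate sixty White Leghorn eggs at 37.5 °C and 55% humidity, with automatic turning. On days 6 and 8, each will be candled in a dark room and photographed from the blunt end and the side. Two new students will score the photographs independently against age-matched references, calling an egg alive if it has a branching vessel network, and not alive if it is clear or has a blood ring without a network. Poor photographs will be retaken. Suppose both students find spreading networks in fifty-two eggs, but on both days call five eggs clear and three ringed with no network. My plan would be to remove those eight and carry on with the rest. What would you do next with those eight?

By day 8, a living chick embryo normally has an extensive network of vessels, and White Leghorn shells transmit light well enough to show it. The mistake to avoid is discarding a live egg whose vessels were missed. An awkwardly placed embryo could escape one photograph, but you have two views on each of two days, with poor images retaken. The networks visible in the other fifty-two also show that your lighting and photography can reveal what the students are looking for.

Could the five clear eggs simply be slow? Vessels are usually visible by day 3 or 4, so even an embryo running two days late should show them by day 8. These eggs were either infertile or died very early. Candling cannot reliably separate those possibilities, but neither gives you an embryo for the class. The other three have a positive sign of death, since a blood ring forms as the early circulation breaks down. A healthy yolk circulation does have a bordering vessel, but it encloses a branching network, which these eggs lacked on both occasions.

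New students could share a mistake, especially when using the same references. The difficult call, though, is usually a recently dead embryo whose vessels are still visible, and that error would leave a dead egg in the incubator. It gives little reason to doubt these eight. You can also lose twelve of the remaining fifty-two and still supply the class, far more than you should expect over two days under your conditions.

Opening the eight might help if you were investigating fertility, but this is an ordinary loss from sixty eggs, and the findings would not change your arrangements. Further incubation would only give them time to spoil. I am very confident that none would provide a usable day 10 embryo, so I would remove them, dispose of them unopened through your usual egg waste procedure, and carry on with the fifty-two.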